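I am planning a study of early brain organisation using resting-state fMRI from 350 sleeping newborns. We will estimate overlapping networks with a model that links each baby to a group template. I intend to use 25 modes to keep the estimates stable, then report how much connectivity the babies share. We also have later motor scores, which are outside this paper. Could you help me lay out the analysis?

I would not fix 25 modes for stability's sake. With stochastic PROFUMO in about 1,000 or more adults, 100–150 modes can make connectivity far more similar across people. That may be because separating merged signals removes spurious edges, or because individuals shrink toward the group prior. In 350 newborns this is a risk to test, since your estimate of shared connectivity could depend on the mode count. Treat these settings and the selection rule as unproven starting points.

1. Reserve some babies, then fit 25 and 100 modes to the rest with stochastic PROFUMO. The classic version can eliminate all but about 40. The adult smoothing default is 5 mm FWHM, which you should reconsider for smaller brains.
2. Count the modes that are neither empty nor artefactual, in the group and in each baby, because the stochastic version does not guarantee survival. Read baby-to-group map similarity under about 0.1 as noise, and over 0.99 as reversion to the prior.
3. If few extras survive, keep 25 or revisit the inputs. More babies, modest smoothing, even smoothness across cortex and subcortex, and skipping subject-level SVD reduction may help.
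4. Pair the maps between fits. Retain matched and added modes, with the edges joining them.
5. Calculate partial correlations with a Tikhonov parameter of 0.01, and Fisher-transform them.
6. Test for shrinkage, which matters most for your claim. Regress each set of maps onto split halves of the reserved babies' scans without the connectivity prior. Compare similarity across babies and how well one half identifies the same baby's other half, using all edges and then matched modes only. If any gain vanishes or identification worsens, disregard consistency.

Finally, predict the motor scores from each fit using identical cross-validation folds. If neither beats chance, report both scales. Otherwise, base the paper on the one that predicts better.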